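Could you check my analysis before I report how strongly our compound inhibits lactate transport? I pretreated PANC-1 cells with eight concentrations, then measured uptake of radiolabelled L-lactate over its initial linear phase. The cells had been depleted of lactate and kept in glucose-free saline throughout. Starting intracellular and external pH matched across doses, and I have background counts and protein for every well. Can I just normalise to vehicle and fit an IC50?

Lactate flux equals permeability multiplied by a driving force, the difference in [H⁺][lactate] across the membrane. Flux therefore tracks transporter inhibition only when that force stays the same.

In cells making lactate from glucose, it often changes. Lactate builds up behind a partial block and can restore output, while slight acidification can slow production. The balance differs among cell types and labs, so anyone studying glycolysis should check sustained output against measured permeability while following intracellular pH.

Your cells are lactate-depleted and have no glucose. You impose the same gradient at every dose and read uptake before it runs down, so your rates already reflect permeability.

Go ahead with the ordinary fit:

1. Subtract background counts, and divide by uptake time and protein.
2. Express each rate as a percentage of vehicle.
3. Fit a four-parameter logistic curve against log concentration, checking that the doses define both plateaus.
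4. Report the IC50 with its confidence interval across independent repeats.

Describe it as inhibition of uptake, and state the lactate concentration and pH.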